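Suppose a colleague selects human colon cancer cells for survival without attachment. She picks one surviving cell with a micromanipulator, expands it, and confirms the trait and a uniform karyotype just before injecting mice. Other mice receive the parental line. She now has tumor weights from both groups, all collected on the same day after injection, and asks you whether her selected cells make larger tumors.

Notice that she started from one cell and has just verified its descendants. Had she pooled the survivors, parental-like cells could have persisted and produced nearly all the tumor tissue, even with the trait holding steady. We would then need a marker to compare their share at injection with their share in each tumor. Her cloning removed that source of confusion. So go ahead and compare tumor weights, treating each mouse as one observation, and report the difference with a confidence interval. The answer applies to her clone in this host.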